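When does an empty well mean that nothing can happen in it?

Parasitologists count surviving Toxoplasma by the holes that the parasites make in a sheet of host cells. Certain mutants survive the drug atovaquone but multiply so slowly that the sheet is intact at the usual one-week count. Their holes become countable around day twelve.

Retina researchers use morpholinos, synthetic molecules that alter RNA splicing. These act within days in flat cultures, but may need weeks in mature retinal tissue grown in a dish, possibly in part because they penetrate slowly. Tested on the usual day, a good one seems useless.

Both assays close before a sluggish but capable subject has had time to register.

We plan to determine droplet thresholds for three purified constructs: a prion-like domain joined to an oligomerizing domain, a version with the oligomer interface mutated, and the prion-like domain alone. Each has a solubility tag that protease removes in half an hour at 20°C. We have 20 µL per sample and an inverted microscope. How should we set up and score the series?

These samples differ greatly in strength, so a scoring time chosen from the strongest could miss the others. The mutant and lone domain are our slow parasites, and scoring them early would overestimate their thresholds. Such constructs can remain clear for 10–12 hours after cleavage and still condense, probably because nuclei form slowly. Clarity at one or two hours therefore gives no bound. Untreated parasite controls are stopped early to keep their holes countable, but here every construct must share the late endpoint.

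1. Concentrate the proteins with tags attached, taking the weak constructs to at least 300 µM if possible.
2. Add protease, seal immediately against evaporation, and hold at 20°C. Confirm cleavage separately.
3. Image all three series together after at least 12 hours.
4. Reimage at 24 hours, continuing if droplets are reaching lower concentrations. Make sure that late objects are round, without fibrils or aggregates.
5. Report each apparent threshold as lying between the highest clear and lowest droplet-containing concentrations, with time, temperature and buffer.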